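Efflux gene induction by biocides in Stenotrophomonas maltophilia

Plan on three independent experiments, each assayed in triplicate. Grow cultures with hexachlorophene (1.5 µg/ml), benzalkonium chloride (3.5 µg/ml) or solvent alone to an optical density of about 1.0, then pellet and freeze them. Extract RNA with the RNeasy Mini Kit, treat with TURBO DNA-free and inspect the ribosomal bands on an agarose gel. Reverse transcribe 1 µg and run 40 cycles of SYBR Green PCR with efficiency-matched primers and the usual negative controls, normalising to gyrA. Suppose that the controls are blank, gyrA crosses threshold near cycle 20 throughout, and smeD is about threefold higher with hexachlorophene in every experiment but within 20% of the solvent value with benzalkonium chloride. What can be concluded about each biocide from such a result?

My first thought is whether the reference gene could create the difference, since biocides can disturb growth and housekeeping transcription. A false threefold rise would need gyrA to come up about 1.6 cycles later with hexachlorophene. It stays near cycle 20 from equal RNA inputs, so I can dismiss that. Harvesting at the same density also limits growth-phase differences, and the blank controls argue against contaminating DNA.

Next I wonder whether benzalkonium chloride could have had an effect that I would miss. It adsorbs to cells and surfaces, so its free concentration may fall as the culture grows, and an early pulse of transcription could have faded by harvest. That limits how far I can extend the negative result, but it does not undermine the measurement under these conditions.

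I would conclude that growth with 1.5 µg/ml hexachlorophene reproducibly raises smeD mRNA about threefold, consistent with induction of the SmeDEF efflux system, whereas 3.5 µg/ml benzalkonium chloride gives no appreciable induction at an optical density of about 1.0. Other doses, times and pumps remain untested. Showing that hexachlorophene acts by binding the SmeT repressor, or that it reduces antibiotic susceptibility, would take separate experiments.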